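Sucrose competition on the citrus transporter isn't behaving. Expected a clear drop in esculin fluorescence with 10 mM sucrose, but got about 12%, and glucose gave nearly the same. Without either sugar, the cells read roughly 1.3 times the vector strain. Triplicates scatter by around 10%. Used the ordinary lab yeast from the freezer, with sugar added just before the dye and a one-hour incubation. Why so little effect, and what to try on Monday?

Your biggest problem is probably too little transporter signal. At 1.3 times vector, only about 23% of the fluorescence is transporter dependent, so even complete competition would barely exceed twice your scatter. A 12% drop could be half the uptake or just noise.

The next suspect is invertase. Ordinary lab yeast secretes it, and over an hour it can split much of your sucrose into glucose and fructose, which would explain the sugars behaving alike. Both could also affect uptake through metabolism.

On Monday, work on the signal first. Use fresh mid-log cells from several transformants in 25 mM sodium phosphate at pH 5, and wash three times. If yours is a low-affinity SUT4 type, the usual 1 mM esculin can leave it near background. More doesn't always help, so compare 1, 2, 4 and 8 mM, with vector cells at each. Include StSUT1 or AtSUC2 if you can. If citrus stays dim throughout, a bright positive control points to poor expression, targeting or esculin recognition by the citrus protein, while a dim one points to the assay.

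Then, at the best concentration, sample at 10, 20 and 60 minutes with no sugar, 20 mM sucrose or 20 mM glucose, subtracting identically treated vector cells. Expect only partial competition at 8 mM esculin, since the sucrose excess is small. Test the sucrose supernatant with a glucose strip, since a positive result confirms hydrolysis.

The lasting fix for invertase is a strain lacking it, such as SEY6210, so start that transformation now. If the signal stays near 1.3 times vector, move to short radiolabelled sucrose uptakes in that strain.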